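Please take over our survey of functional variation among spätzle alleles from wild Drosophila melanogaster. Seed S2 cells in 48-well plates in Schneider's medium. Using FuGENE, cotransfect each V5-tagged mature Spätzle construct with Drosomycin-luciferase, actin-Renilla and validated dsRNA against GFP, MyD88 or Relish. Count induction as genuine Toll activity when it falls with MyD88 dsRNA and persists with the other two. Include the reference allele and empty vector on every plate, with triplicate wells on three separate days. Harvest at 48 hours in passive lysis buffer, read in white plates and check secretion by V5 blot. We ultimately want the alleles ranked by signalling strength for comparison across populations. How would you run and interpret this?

Drosomycin-luciferase responds to NF-κB activity at its promoter, which can come from Toll through Dif and Dorsal or from Imd through Relish. Contaminating peptidoglycan or endogenous Spätzle could therefore contribute signal, but empty vector reveals the shared background, and MyD88 dependence separates Toll signalling from Imd activation. A lack of processing protease is not a concern because the ligand is already mature.

Requiring persistence after Relish knockdown is less secure. Relish can cooperate with Dif and Dorsal at this promoter, so removing it may reduce a response that really began at Toll, although results on this differ between laboratories. Validating the dsRNA does not remove that overlap. Weak but functional alleles could drop below detection and be wrongly rejected, whereas purely Imd-driven induction would already be exposed by surviving MyD88 knockdown.

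The ranking has a separate weakness. Light output depends on both the activity and the amount of secreted ligand. Renilla corrects for transfection, but not for Spätzle folding, secretion or stability, and a visible V5 band establishes only that protein is present. Equally potent alleles could thus give a reproducible ranking through abundance alone, while 48 hours of overexpression could saturate Toll and conceal real differences. The constructs also omit natural variation in the prodomain and regulatory sequences, so any ranking applies only to the mature domain.

The survey should run with two changes. First, define Toll activity as induction over matched empty vector that falls with MyD88 dsRNA relative to GFP dsRNA, recording Relish dependence without using it to exclude alleles. Second, titrate each construct at constant total DNA and rank the GFP dsRNA responses against quantified secreted V5, below saturation and relative to the reference allele. False exclusion is a credible risk of uncertain size, while confusing abundance with potency is quite likely without the titration.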